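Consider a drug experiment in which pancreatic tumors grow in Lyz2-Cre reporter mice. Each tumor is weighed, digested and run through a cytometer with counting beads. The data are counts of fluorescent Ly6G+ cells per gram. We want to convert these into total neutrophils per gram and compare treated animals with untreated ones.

A neutrophil registers only if it has recombined, with probability r, and then fluoresces detectably, with probability d. Thus N neutrophils, recovered with efficiency q, give C = Nqrd events, and N = C/(qf), where f = rd.

Both probabilities may depend on location, so healthy blood cannot supply f. Even in Cre homozygotes, mammary tumor EYFP values can be around 0.2 for neutrophils and 0.5 for macrophages, while lung neutrophils score higher and alveolar macrophages approach 1. Evidence is mixed, so measure f in each arm among marker-gated tumor neutrophils, against Cre-negative tumor-bearing controls.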